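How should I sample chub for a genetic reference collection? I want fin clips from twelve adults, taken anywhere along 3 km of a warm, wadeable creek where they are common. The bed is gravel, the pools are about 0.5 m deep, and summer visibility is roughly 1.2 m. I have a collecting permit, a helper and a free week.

Best answer: This resembles a setting where method matters a great deal, with active animals that may be easier to observe than to catch. Failed captures become misleading when they are recorded as absences. In a distribution survey of water like yours, a small seine can miss occupied reaches that snorkelers would detect, possibly because the fish avoid the net.

You may well have empty hauls over chub too. But you will draw no conclusion from them. Your result is twelve pieces of tissue, from any part of the creek, and a miss costs only another haul.

Use a seine in the normal way. Work the pools and runs, hold the catch in aerated stream water, clip each adult with clean scissors into labelled ethanol, and stop at twelve.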